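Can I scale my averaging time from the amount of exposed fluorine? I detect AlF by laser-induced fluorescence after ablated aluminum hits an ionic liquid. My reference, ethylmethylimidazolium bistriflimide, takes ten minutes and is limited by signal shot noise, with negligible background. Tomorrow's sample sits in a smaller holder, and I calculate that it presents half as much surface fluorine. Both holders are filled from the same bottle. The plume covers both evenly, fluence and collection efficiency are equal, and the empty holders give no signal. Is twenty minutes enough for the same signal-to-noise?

Yes, twenty minutes is the right estimate.

Scaling by exposed fluorine becomes unreliable when the liquid's composition changes. A different anion can alter the AlF yield more than tenfold at similar exposure, as happens when triflate replaces bistriflimide. You would then need a measured response for that anion. Even a longer alkyl chain can spoil the proportionality, probably because fast aluminum penetrates the outer layer.

Your holders are filled from the same bottle, so the anion, cation and surface structure are identical. Each unit of area receives the same aluminum flux and produces AlF with the same efficiency. You simply have half as much area, and with equal collection efficiency you should get half the signal.

Use r = 0.5 for the sample-to-reference ratio. When signal shot noise dominates, equal signal-to-noise requires equal total counts, so the time is 10/r = 20 minutes. Alternate with the reference as usual to follow drift, and integrate both over the same delay window, ending before wall-scattered AlF arrives.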